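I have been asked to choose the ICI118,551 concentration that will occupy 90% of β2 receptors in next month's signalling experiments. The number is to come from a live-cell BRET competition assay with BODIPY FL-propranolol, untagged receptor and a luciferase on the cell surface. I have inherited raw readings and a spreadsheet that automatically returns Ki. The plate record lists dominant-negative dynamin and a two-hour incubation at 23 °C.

Ordinarily I would take the spreadsheet's Ki and multiply by nine, but its sigmoid assumes a constant surface receptor population. Mutant dynamin only blocks the inward route. At room temperature, small amounts of this inverse agonist drive BRET upward, perhaps by bringing receptors out, although that remains untested. Any resulting error in Ki would pass straight into my dose.

I will first subtract the tracer-free ratio and replot everything against tracer alone, looking for a hump that a fixed plateau could have concealed. Trimming those points would repair nothing. I need a repeat with 300 nM tracer and 2 hours on ice, read promptly, since that restores ordinary displacement.

Once the decline is monotonic and the IC50 survives a longer incubation, I can use Ki = IC50/(1 + [tracer]/Kd), with Kd determined on ice too. Without competing ligand, occupancy is [drug]/([drug] + Ki), so 90% requires 9 × Ki. I will label that a cold-derived starting estimate, because affinity may differ in warm cells and any added agonist will compete.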